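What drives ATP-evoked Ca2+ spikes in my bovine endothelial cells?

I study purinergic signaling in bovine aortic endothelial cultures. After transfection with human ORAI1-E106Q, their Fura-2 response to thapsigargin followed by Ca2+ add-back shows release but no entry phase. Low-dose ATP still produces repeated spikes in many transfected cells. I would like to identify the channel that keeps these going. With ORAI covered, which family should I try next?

Keep ORAI among your candidates. The missing entry phase shows that influx is too small for Fura-2 to see, but very little may be needed to reload stores between spikes. This is the likely reason carbachol-stimulated HEK293 cells can oscillate despite E106Q, although that influx has not been measured directly. The same mutant largely stops oscillations in HSG salivary cells, so you need to calibrate for your own cells and agonist.

Above all, find out what the ATP response looks like with no entry.

1. Adjust ATP until most control cells oscillate. In the same session, record vector cells, mutant cells of similar expression, and a zero-entry reference, all in 2 mM Ca2+. Deleting all three ORAI isoforms gives a genetic reference, but 5 µM Gd3+ is more practical in primary cultures.

2. Apply 5 µM Gd3+ to mutant cells while they spike. If spiking ends, it probably depended on residual entry. Gd3+ is not specific to ORAI, so assigning the channel is safer with a triple knockout, in which Gd3+ should have no additional effect.

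3. End the Gd3+-free recordings with thapsigargin, so you can compare each cell's maximal entry with its earlier spiking.

4. Sort cells into oscillators (repeated spikes returning to baseline), plateaus (at least 25% of the first peak for five minutes) and nonresponders (one spike at most). Give the fractions for each coverslip and the frequency among oscillators. Lowering entry can shift plateau cells into the oscillating class, making that fraction misleading on its own.

5. If spiking fades in any group, repeat in 1 mM Gd3+ to prevent both entry and extrusion. Recovery indicates intact store release and reuptake.

If you also care about an output such as NFAT translocation, measure it directly, because cells can lose it and continue to spike.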